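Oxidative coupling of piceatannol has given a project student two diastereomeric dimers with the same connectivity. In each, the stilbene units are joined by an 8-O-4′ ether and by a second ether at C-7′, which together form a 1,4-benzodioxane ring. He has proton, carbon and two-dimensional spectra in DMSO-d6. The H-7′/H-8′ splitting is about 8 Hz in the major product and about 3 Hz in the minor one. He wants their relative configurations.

**1. When is this coupling a poor guide for stilbene dimers, and is this such a case?**

It is a poor guide for acyclic 8-O-4′ dimers bearing a hydroxyl or alkoxy group at C-7′. In DMSO-d6, their threo and erythro forms have practically the same coupling, probably because rotation about the C-7′–C-8′ bond averages it over several conformers. Such pairs are assigned by comparing their C-7′ and C-8′ shifts.

In these products, however, both carbons belong to a six-membered ring. The bond between them cannot rotate freely, so the coupling reflects the geometry of the ring. He can interpret it in the ordinary way, even in DMSO-d6.

**2. What steps give the assignment?**

First, he identifies the two oxygenated methines by HSQC and HMBC and confirms by COSY that their protons couple to each other. Next, he measures the splitting at both doublets and checks that the values match.

He then relates that value to the dihedral angle. In a trans benzodioxane, the aryl groups prefer pseudoequatorial positions, which puts the two protons roughly anti and gives about 8 Hz. In the cis isomer, the protons are gauche and give about 2–3 Hz. The major product is therefore trans, and the minor product is cis.

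Finally, he reports each assignment with its coupling and solvent.

**3. Does he need anything further before writing this up?**

He needs no further measurement for the relative configurations. The couplings are well separated, and each falls where the ring geometry predicts, so there is no reason to recover the samples and repeat the spectra in acetone-d6. He should not borrow the carbon shift ranges of the acyclic dimers, because ring closure changes the surroundings of both carbons. His conclusion should be limited to cis and trans, since these couplings say nothing about absolute configuration.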